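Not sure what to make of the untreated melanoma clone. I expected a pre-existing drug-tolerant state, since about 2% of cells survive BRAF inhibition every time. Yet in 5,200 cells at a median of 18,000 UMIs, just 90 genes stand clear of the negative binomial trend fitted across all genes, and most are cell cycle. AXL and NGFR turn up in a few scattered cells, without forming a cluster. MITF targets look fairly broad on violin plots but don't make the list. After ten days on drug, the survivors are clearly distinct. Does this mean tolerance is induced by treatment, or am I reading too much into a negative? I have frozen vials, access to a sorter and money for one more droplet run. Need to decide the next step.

You're reading too much into a negative. About 100 primed cells with sparsely detected markers could escape both clustering and your variability test, whose trend absorbs biological variation. Distinct survivors fit selection, induction or both.

Rescore your existing counts against a depth-adjusted Poisson baseline, which approximates droplet technical noise. That may not hold everywhere, so check that weak genes follow it. Then see whether MITF targets exceed it and covary.

Either way, I'd sort before sequencing:

1. Let thawed cells recover, then sort the top 2% for surface NGFR and/or AXL, alongside marker-low and mock-sorted controls.
2. Plate equal numbers, start drug within a day because priming can fade, and count colonies after two to three weeks, correcting for untreated plating efficiency.
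3. If high cells survive severalfold better, spend the run on hashtagged high and low fractions, untreated and after three days on drug.
4. Otherwise, barcode, expand briefly and split across replicate treatments, freezing untreated siblings to sequence. The same lineages repeatedly surviving indicates priming, while different ones suggest induction or fleeting priming.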